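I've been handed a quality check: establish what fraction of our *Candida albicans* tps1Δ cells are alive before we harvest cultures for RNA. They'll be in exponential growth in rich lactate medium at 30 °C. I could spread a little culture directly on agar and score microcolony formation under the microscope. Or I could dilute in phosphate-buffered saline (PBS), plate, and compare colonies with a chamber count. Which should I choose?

The second route puts the cells through an extra environment before asking whether they're alive. Whenever preparation injures cells, the readout includes that injury, and the original culture gets the blame. I'm reminded of an engineered human line whose membranes bleb after nothing worse than fresh medium or pipetting, probably because of a stray mutation.

For me, the risk lies in the PBS tubes. A cell that dies there would appear in the chamber but never make a colony. Viability would read low, and we might discard good cultures or decide that the mutant is inherently sickly.

I'll take the direct route, because tps1Δ grown this way loses viability within 20 minutes in PBS, apparently from hypoosmotic shock. Nor could I rely on normalizing to a reference culture, which might lose a different fraction. If the cells are too crowded to score, or we need conventional counts, I'll dilute in sterile 1 M sorbitol and plate promptly. First I'll compare sorbitol with fresh growth medium after a 20-minute hold, and adopt it only if the counts agree.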